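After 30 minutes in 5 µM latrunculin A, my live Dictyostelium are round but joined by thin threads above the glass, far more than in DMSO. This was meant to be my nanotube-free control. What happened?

Most likely they're nanotubes. In Dictyostelium, latrunculin can promote them even as it rounds the cells, possibly because microtubules support them. Subtracting this arm could therefore underestimate transfer.

Use 50 µM cytochalasin D instead, for 20 to 60 minutes against matched DMSO, and image live with the drug present. Untreated tubes are rare, so check suppression in your medium using 10 µM latrunculin B with and without cytochalasin. Expect essentially none with both.

Some threads could be retraction tethers, so film the addition and see whether they trail from old contacts. Pretreating a dilute suspension, pipetting gently and plating sparsely reduces these (treat DMSO cells identically). Exclude stranded cytokinetic bridges by mixing two colours and counting only mixed pairs.

If you're measuring transfer, also separate donors and recipients with a 0.4 µm filter. Cytochalasin can impair engulfment and motility too, so call the difference cytochalasin-sensitive transfer.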